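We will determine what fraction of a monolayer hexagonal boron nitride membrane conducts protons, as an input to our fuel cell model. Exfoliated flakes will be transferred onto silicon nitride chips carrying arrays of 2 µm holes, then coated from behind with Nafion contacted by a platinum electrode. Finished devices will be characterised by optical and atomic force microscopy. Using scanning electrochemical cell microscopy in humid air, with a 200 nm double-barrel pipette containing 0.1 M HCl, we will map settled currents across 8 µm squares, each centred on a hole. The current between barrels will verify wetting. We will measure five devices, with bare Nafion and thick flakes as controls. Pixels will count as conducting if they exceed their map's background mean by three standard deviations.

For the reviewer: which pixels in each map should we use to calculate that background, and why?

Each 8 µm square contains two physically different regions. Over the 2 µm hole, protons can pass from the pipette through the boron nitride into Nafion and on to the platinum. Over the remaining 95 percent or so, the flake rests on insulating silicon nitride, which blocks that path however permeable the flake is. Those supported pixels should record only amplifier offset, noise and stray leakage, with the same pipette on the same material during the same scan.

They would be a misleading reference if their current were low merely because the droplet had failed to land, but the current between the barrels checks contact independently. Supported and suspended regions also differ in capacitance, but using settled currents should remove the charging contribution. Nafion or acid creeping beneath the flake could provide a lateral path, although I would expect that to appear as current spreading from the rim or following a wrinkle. What would such a wrinkle do to the threshold? It leaves a cavity under the monolayer, and water alone might make that cavity conduct. If it connects to any hole in the array, even one outside the map, protons crossing the crystal there could reach the Nafion. The current would be real transport, and little of it is needed to spoil a blank. If one percent of the background pixels read a hundred times the noise, the standard deviation would grow about tenfold, and weakly conducting membrane could be scored as inactive.

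Quiet pixels over the hole are no substitute, since they may carry a uniform proton current. The background should come from successfully wetted pixels in the same map where the monolayer lies flat on silicon nitride. The applicants should select these from the topography of the finished device, leaving about one droplet width around every rim and wrinkle, and analyse the supported wrinkles separately as possible conducting sites.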